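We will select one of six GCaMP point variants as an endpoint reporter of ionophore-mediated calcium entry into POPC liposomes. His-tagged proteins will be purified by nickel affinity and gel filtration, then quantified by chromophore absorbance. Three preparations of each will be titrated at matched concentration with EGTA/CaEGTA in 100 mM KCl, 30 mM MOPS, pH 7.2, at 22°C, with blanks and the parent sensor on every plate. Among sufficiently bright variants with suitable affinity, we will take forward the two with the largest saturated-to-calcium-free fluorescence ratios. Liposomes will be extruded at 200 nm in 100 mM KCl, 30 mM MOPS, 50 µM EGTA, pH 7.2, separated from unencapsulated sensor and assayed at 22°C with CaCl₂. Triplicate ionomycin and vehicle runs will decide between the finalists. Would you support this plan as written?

Moving from plate to liposome, a sensor molecule meets the same salt, buffer, pH and temperature, so its ranking has a good chance of carrying over. Its new neighbour is a POPC membrane, which has no net charge and should bind it only weakly. Extrusion needs no heating with this lipid, and any variant that tolerates the process poorly would be exposed in the final comparison.

While waiting for the assay, the sensor depends on 50 µM EGTA to remain dim. At pH 7.2, a few micromolar of contaminating calcium would leave roughly ten nanomolar free, below the response range of most GCaMPs. Unusually tight binders would be recognised in the titrations. Once CaCl₂ is added, the bilayer should largely exclude it until ionomycin arrives, and the vehicle runs will reveal leakage or residual external sensor.

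Confinement deserves closer attention. A 200 nm vesicle holds roughly four attolitres, so one free ion corresponds to about 0.4 µM, and there are only about a hundred EGTA molecules inside. However, the measurement averages over a vast number of vesicles, and the external solution keeps supplying ions. With CaCl₂ in ordinary excess, entry should fill both chelator and sensor. The protein thus passes from nearly calcium-free to saturated, which is the very change used to select it. Slow binding would matter for following entry rates, but hardly affects an endpoint.

Ionomycin exports protons as it imports calcium, which could shift internal pH and alter fluorescence. Yet 30 mM MOPS greatly exceeds the proton movement needed to saturate the sensor, and EGTA releases protons as it binds calcium, partly offsetting the loss. A large ratio could also favour an impractically dim variant, but brightness and affinity are screened first.

The plan merits support as written. The risk that the solution screen selects unsuitable finalists appears low, and confidence is fairly high because the conditions match and the deciding experiment uses the intended liposomes.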